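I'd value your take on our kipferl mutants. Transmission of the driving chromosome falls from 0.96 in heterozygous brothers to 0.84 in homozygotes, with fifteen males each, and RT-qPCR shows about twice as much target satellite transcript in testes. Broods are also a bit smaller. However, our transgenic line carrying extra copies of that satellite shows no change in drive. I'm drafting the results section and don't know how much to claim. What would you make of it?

I'd claim that drive is modestly weaker in the mutants, and stop short of saying that the satellite transcript is responsible. The two changes are only correlated, and Kipferl loss affects other repeats too. It raises satellite piRNAs in ovaries but may not in testes, so before invoking them, confirm a rise by replicated small RNA sequencing of testes from your assayed genotypes.

Your transgenic test is informative only if the extra copies raise the relevant RNA in the right cells, so measure their expression. If they sit in a piRNA cluster beside a marker such as 3xP3-DsRed, excise the marker and retest, since its strong promoter may leave the small RNAs abundant but inactive. A marker-free rise with normal drive would argue that more RNA alone is insufficient at that dose, against that driver haplotype.

I'd also be careful about attributing the effect to kipferl itself. It is characterized as a Rhino partner in ovaries, with low expression in testes, and homozygotes differ from their brothers at linked loci too. The most valuable addition is a second allele in trans, or the allele over a deficiency, ideally with a rescue.

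The smaller broods matter because selective death of offspring carrying the driver would also lower transmission. Going from 0.96 to 0.84 that way would require losing about three quarters of the brood, so a slight reduction cannot explain it alone. Report absolute counts of both classes, since more non-driver offspring per male would support real relief from drive.

Treat each father as the replicate, plot all fifteen per genotype, and use a beta-binomial or binomial mixed model, checking that one or two males aren't responsible. For the qPCR, confirm clean no-RT controls and comparable satellite copy number, because either DNA carryover or a larger array could give a twofold difference.

Assuming those checks hold, you could write: "Transmission of the driving chromosome was lower in kipferl homozygotes than in heterozygous brothers (0.84 versus 0.96, 15 males each). Homozygotes had approximately twofold more satellite transcript in testes and slightly smaller broods. Additional transgenic copies of the satellite did not detectably alter drive, leaving the relationship between transcript abundance and drive unresolved." State the transgene's insertion site and any remaining marker, and save the piRNA mechanism for the discussion.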